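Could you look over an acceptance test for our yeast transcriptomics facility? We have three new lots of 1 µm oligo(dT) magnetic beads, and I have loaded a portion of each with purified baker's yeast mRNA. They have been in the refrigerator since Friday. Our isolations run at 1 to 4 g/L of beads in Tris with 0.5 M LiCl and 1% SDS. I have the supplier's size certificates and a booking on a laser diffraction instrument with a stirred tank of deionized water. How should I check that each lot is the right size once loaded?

Most people would pipette the beads straight into that tank, expecting charged particles to repel best without salt. You could reject good lots that way. RNA-loaded oligo(dT) beads can agglomerate within five minutes in vigorously stirred water, reaching roughly 3 µm below 1 g/L and 6 µm near 4 g/L. In your salty SDS buffer, expect them to stay near 1.1 µm. RNA probably links the beads, while adsorbed SDS probably keeps them apart.

1. Suspend and measure each lot in your binding buffer, including any dilution for the instrument. This choice matters most.
2. Calibrate a sonication probe by warming water with it. Power per volume is P/V = ρ·cp·ΔT/Δt, where ρ is density, cp is specific heat capacity, and ΔT/Δt is the heating rate.
3. Sonicate before every run, starting with one minute at about 50 kW/m³ in 0.4 L. Your samples need this, because a weekend in the refrigerator can produce clusters of 5–10 µm even in lysis buffer.
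4. Begin at 4 g/L, where agglomeration would be fastest. Record the volume median immediately and every five minutes while stirring.
5. Confirm by microscopy that the beads are single. If the median climbs, sonicate again and repeat the series before judging the lot.
6. Check binding capacity afterward. It should survive this mild treatment, but the integrity of bound RNA is not established, so examine any RNA you intend to use.

Compare lots by their stable medians in buffer. Do not use plain carboxyl beads to validate the water tank, since they can remain single where loaded beads clump.

These approximate sizes rest on one bead type carrying purified RNA, and the mechanism is inferred. If you need to trace the cause of a failing lot, include unloaded oligo(dT) beads and buffer without SDS. Test yeast lysate and your dilute wash and elution buffers separately.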